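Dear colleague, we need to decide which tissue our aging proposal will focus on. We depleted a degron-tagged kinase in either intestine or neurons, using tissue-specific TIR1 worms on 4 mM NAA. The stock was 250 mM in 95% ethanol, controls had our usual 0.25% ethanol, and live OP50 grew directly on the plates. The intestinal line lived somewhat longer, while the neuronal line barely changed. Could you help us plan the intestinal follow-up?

Hold off on choosing the intestine until you have tested the plate chemistry. At 4 mM, NAA from ethanol shares IAA's drawback of supporting poorer lawns than water-dissolved K-NAA. Reduced food can itself lengthen life.

First, run pilot survival curves for both lines on K-NAA and on IAA, alongside their untagged TIR1 parents and solvent controls. The two auxins sometimes give different phenotypes, with no dependable favorite, so neurons remain a candidate. Try 1 mM, going higher only if the kinase persists in the targeted cells.

Second, correct the vehicle. Your treated plates held 95% × 4 ÷ 250 = 1.52% ethanol, about six times the control level. At 1 mM, that stock strength calls for 0.38%. K-NAA needs only plain control plates.

Third, check the food directly, because the lawn evidence is sparse and does not separate acid from solvent. Seed plain, ethanol-only, NAA, IAA, K-NAA and K-NAA-plus-ethanol plates identically. If growth is uneven, feed equal portions of concentrated bacteria.

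Build the proposal around a tissue whose lifespan effect requires the tag and persists with food and solvent matched.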